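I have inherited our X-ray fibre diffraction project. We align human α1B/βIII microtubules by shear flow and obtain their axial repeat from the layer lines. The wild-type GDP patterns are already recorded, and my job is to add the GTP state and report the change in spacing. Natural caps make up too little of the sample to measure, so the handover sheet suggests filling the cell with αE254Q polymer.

Diffraction will report whatever lattice I supply, so the sample is my first concern. Pure αE254Q curves, assembles too readily and expands only about 1%, half as much as the best cap mimic. Changing instruments cannot repair that. I will start from one part αE254Q to four parts αE254N and adjust the proportion under a light microscope until seeded growth matches wild-type speed in our buffer. Because I am forcing that agreement, I also need nucleation, persistence length and protofilament number to match independently. Then I can take the undecorated blend to the beamline.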